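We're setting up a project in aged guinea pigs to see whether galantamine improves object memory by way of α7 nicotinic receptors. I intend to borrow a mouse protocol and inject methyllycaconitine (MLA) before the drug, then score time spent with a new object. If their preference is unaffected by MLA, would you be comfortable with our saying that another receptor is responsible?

Show first that your MLA regimen cancels a known selective α7 agonist's improvement over vehicle in your guinea pig task, as outcomes with MLA vary between labs. In mice, 10 mg/kg apparently occupies only about a sixth of brain α7, despite strong activity in vitro, so a drug could keep acting there. Choosing by measured occupancy is a reasonable alternative: NS-6740 nearly saturates mouse brain α7 at 10 mg/kg subcutaneously. Neither figure necessarily holds in guinea pigs, so check either blocker this way. Meanwhile, call an unchanged preference inconclusive and keep α7 under consideration.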